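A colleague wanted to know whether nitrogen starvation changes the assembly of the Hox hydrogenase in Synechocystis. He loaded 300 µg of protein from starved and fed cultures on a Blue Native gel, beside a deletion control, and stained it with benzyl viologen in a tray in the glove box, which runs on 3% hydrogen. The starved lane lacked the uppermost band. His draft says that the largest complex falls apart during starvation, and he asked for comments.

Staining in glove box gas is customary, but it supplies about thirtyfold less hydrogen than the pure gas, and even a major complex can stay invisible. The missing form might be intact but need more hydrogen to become active. He should seal a fresh gel in anoxic buffer with 1 mM benzyl viologen, flush it with 100% H2 at a vented station, and hold it there until no further bands emerge. A matched glove box gel serves only for comparison. If the band remains absent, he should check that its subunits shift along the lane before claiming disassembly.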